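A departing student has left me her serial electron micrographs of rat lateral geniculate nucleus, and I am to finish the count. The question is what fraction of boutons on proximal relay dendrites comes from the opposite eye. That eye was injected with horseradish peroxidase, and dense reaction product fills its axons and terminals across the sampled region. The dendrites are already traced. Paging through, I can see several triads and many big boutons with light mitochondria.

Those big, light profiles would need care if appearance were my only evidence. Interneuron dendritic terminals can share both features and get counted as retinal unless someone looks for synapses onto them or an interneuron parent. Not every lab finds that confusion, so it is something to measure whenever one works without a label.

This eye was injected, however, and its terminals are directly marked. My decision depends on reaction product, so a pale interneuron terminal simply joins the other unlabeled boutons. Searching surfaces and tracing parents would add days without helping to answer the question.

I will therefore do the standard tracer count. I will enter each bouton synapsing on a proximal dendrite once, read the label across adjacent sections, and divide the number labeled by the total. Small boutons count on the same terms as large ones. I will give the counts and fraction for each dendrite and describe the result as the share of boutons labeled from the contralateral eye.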